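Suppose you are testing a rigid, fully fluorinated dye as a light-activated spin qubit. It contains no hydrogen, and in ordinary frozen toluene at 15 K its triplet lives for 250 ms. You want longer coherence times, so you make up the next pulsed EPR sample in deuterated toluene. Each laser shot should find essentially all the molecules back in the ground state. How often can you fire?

Measure the lifetime again in the deuterated glass, and expect that it may be longer. For planning, multiply the old value by 1.3 to 1.4, giving up to 350 ms. To leave a fraction r at the next shot, you need f ≤ 1/[τ ln(1/r)], or about 0.6 Hz for 1%. Start slower, follow the echo for at least five lifetimes, and fit the slow absorptive tail separately from the early polarization loss. If spin–lattice relaxation is much faster than decay, that tail gives τ. Recalculate f, then check that halving it changes nothing.

Why not keep 250 ms, when the dye has no hydrogens? Because decay rates add, and the solvent supplies one of them. Your total is just four per second. If deuteration removes one per second, the triplet lasts a third longer. Solvent C–H vibrations may be what takes up the energy, although that is unproven. The evidence for the size of the change is narrow, so let your own decay curve decide.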